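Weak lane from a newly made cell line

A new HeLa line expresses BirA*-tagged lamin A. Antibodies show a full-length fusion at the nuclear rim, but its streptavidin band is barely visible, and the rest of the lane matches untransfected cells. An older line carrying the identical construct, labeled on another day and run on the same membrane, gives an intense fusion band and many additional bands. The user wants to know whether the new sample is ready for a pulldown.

Hold the pulldown and treat this as failed labeling. A faint fusion can be harmless when the bait accepts biotin poorly, in which case the ligase still marks its neighbors above background. Here, the identical fusion labels itself strongly in the older line, so it is a capable substrate. The new sample also lacks labeled neighbors. Moving the ligase to a partner would not address this fault.

Work through the ordinary checks.

1. Confirm that biotin was added at the intended concentration and for the full incubation. Prepare fresh stock if its history is uncertain.

2. Compare fusion levels in both lines by antibody, with equal loading.

3. Label both lines together in the same medium, including untransfected and ligase-only controls.

4. If only the new line fails despite comparable expression, sequence its ligase region or choose another clone.

The strong lane on the same membrane already shows that streptavidin detection works. Proceed once the new line gives the expected prominent fusion band and additional bands above background.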